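A total can stay nearly still while its parts change greatly.

Bacterial biofilm is often measured by dissolving all the stain in a well. This adds the ring at the air surface to the film on the bottom, so a heavy ring can conceal a large increase below. The regions must be scored separately.

Seedlings moved onto the herbicide fluridone make more branches on their old root and fewer on new growth. Whole-root counts may show nothing, whereas marking the tip at transfer and counting each zone reveals both responses.

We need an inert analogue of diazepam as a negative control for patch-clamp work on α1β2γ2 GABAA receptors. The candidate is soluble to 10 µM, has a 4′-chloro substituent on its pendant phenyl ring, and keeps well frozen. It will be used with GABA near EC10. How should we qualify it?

Like the well and the root, the recorded current lumps contributions together, here from every site that the candidate touches. The root is the closer match: potentiation at the classical benzodiazepine site resembles the extra branches, and inhibition elsewhere the missing ones. Such offsetting probably explains why some 4′-chloro compounds appear inert, so we might adopt a doubly active control.

Sites cannot be scored by position, so block one. Record curves over 1–3000 nM with and without 3 µM flumazenil, pre-applying both drugs and confirming that flumazenil abolishes diazepam potentiation. Use time-matched controls and at least four independent experiments. Reject the candidate if it drives current concentration-dependently below the GABA-plus-flumazenil baseline, however flat its curve alone.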